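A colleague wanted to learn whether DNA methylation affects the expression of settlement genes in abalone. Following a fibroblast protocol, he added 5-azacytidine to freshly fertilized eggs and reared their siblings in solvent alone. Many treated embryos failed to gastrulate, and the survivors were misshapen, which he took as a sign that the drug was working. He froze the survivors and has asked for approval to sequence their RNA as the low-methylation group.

These samples cannot yet be called demethylated. Cytidine analogs can derail invertebrate development while leaving methylation essentially unchanged. He should test several inhibitors together against solvent controls, including zebularine (10–100 µM) and GSK-3484862 (around 5 µM), assuming neither works in abalone. He should measure global CpG methylation in at least three crosses by enzymatic methyl sequencing, then choose the lowest dose that reliably reduces it and preserves gastrulation and body plan. The main experiment should be sized for that measured loss, even if it is only a few percent.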